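When a method cannot separate the members of a group, it reports one unusually well-stocked individual.

A well sorted to hold one mouse white blood cell often yields haemoglobin RNA too. Red cells, lacking nuclei and so invisible to the sorter's DNA stain, probably travel along. Their transcripts are credited to the one recognised cell.

At hyperexcitable fly synapses, each spontaneous voltage blip is taken for one vesicle of transmitter, but probably often represents several. Dividing a stimulated response by this inflated unit gives too few vesicles.

In both, the extra members show up as content and never as number.

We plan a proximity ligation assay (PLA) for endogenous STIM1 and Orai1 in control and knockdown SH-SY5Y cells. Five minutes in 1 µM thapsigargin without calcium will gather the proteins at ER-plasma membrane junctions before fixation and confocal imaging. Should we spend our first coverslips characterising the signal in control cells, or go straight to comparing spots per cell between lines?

This plan counts objects whose contents are being packed together, and anything joining an existing object adds nothing to the tally.

| Counted as one | May hide | Visible clue |
|---|---|---|
| Well | Red cells | Extra transcripts |
| Blip | Several vesicles | Greater amplitude |
| PLA spot | Several pairs' products | Greater area or brightness |

A responsive line could therefore seem unresponsive. Merging is an untested explanation, but store depletion can enlarge these spots without multiplying them, so a flat count need not mean unchanged association. Other labs see counts rise, for unknown reasons.

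Begin with the controls. Process stimulated, unstimulated and single-antibody samples together, with identical amplification times. Set one threshold from the single-antibody images, and measure count, mean spot area and integrated intensity per cell. Before comparing lines, adopt whichever measure most reproducibly separates stimulated from unstimulated control cells.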